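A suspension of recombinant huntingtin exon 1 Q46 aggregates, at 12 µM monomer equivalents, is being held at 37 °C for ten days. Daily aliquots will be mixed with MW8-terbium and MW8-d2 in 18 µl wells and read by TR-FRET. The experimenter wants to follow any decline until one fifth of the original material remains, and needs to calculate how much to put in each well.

Unbound label stays in these wells, and aggregate signal clears background only above a limit L of roughly 40 nM. A starting concentration C with fraction f remaining supplies fC. A threefold margin requires fC ≥ 3L, so C ≥ 3 × 40/0.2 = 600 nM, at most a twentyfold overall dilution. A cautious 10 nM would probably read blank from the outset. Tripling the 6 µl antibody recipe gives 3 ng donor and 30 ng acceptor. Because L is only loosely established, confirm it and proportionality by twofold titration.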